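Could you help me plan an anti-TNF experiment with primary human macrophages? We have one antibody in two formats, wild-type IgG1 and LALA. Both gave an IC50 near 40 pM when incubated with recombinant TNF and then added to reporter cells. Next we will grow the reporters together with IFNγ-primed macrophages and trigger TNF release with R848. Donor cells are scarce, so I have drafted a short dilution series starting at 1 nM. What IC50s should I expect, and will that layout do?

Plan for about 40 pM with the wild type and about 400 pM with LALA. A series starting at 1 nM would probably miss LALA's full-inhibition plateau.

Premixing gave your antibody a head start. In co-culture, it must intercept fresh, locally concentrated TNF for hours, which appears to be much harder. Wild-type IgG1 can offset this by binding macrophage CD64 and catching cytokine at its source. LALA cannot, so expect it to lose potency while the wild type roughly holds its value.

1. Measure both baselines again by premixing antibody with cell-free macrophage conditioned medium, using the same reporters.
2. Budget for baseline with the wild type and 5-20 times baseline with LALA. If 40 pM holds, that means 200-800 pM for LALA.
3. Start about 100-fold above the highest estimate. Twelve threefold dilutions from 80 nM will cover both antibodies.
4. Prime overnight with 10 ng/mL IFNγ and confirm CD64 on each donor's cells.
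5. Run an antibody-free pilot to choose cell numbers and find the signal peak. Check that R848 alone does not activate the reporters.
6. Add antibody together with R848, and read at that peak.
7. Fit four-parameter curves, confirm both plateaus, and average log IC50s across donors. Report each antibody's shift from baseline as well as the ratio between them, because the ratio alone can make LALA's loss look like a wild-type gain.
8. Check that the formats match in conditioned medium, and measure TNF transcripts for altered production. If anchoring explains the gap, blocking CD64 should move the wild type toward LALA.

These estimates are only for range-finding. The evidence is limited to IL-23 and one producer line, and the mechanism is inferred, so try one donor before committing the rest. Human serum could also shrink the wild type's advantage, since its IgG competes for CD64.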